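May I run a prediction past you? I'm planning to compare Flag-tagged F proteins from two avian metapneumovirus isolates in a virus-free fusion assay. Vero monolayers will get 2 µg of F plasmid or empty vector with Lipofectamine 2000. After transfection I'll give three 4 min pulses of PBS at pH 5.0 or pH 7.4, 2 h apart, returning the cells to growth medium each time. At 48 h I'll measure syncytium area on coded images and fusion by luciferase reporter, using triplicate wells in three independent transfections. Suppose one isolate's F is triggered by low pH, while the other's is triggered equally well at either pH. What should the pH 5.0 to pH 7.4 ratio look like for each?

F must be made, cleaved, delivered to the surface and triggered before it yields syncytia or luciferase. Expression and cleavage may differ between isolates, but each ratio compares one protein with itself, so those differences largely cancel.

Acid could alter delivery or removal of surface F. To mimic triggering, however, twelve minutes of total exposure would have to raise surface abundance substantially, and for only one of two similar proteins. Brief acidification disturbs trafficking reversibly, and the cells recover in medium between pulses, so a large, selective increase is unlikely. Surface biotinylation followed by a Flag blot could confirm this.

At the final step, fused cells could detach and take their signal with them. This would compress the ratio mainly if fusion became very extensive, which the images would reveal.

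Provided the pulses are given once F has reached the surface, the low-pH-triggered protein should give a pH 5.0 to pH 7.4 ratio clearly above one, plausibly severalfold, while the pH-independent protein should give a ratio near one. Syncytium area and luciferase should agree in direction. Empty-vector background should be subtracted, and if neutral-pH fusion is near that background, the first ratio is best reported as a lower bound.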